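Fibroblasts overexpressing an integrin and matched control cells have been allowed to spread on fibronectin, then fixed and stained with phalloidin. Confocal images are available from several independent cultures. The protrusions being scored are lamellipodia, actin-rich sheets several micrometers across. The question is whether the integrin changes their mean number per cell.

Begin with how a protrusion becomes a count. It must exist, survive fixation, and carry enough label to be seen. If N is the true mean number, s the surviving fraction, and d the fraction of survivors detected, the observed mean is N × s × d.

Dividing the overexpressing group, numbered 1, by the control, numbered 0, gives:

Observed ratio = (N₁/N₀) × (s₁/s₀) × (d₁/d₀).

A shared stain therefore gives the true ratio when survival and detection match between groups. This can fail when a membrane protein induces fragile, actin-poor tubules 100–200 nm wide. Phalloidin and even DiI can miss those, lowering d₁, while fixation can lower s₁. Such tubules call for tracing the protein's tag and checking living cells.

The structures scored here, however, are broad, actin-rich sheets. Routine fixation preserves them well enough to count, and phalloidin labels them strongly. Both s and d are close to one in each group, so the expression reduces to N₁/N₀. Count lamellipodia in the phalloidin images with the same criteria throughout, and compare the means across independent cultures.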